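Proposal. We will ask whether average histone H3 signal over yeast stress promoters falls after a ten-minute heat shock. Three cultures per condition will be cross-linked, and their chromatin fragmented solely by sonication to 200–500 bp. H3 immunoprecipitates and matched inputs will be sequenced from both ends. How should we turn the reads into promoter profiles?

Review. Histone profiles at promoters invite a question: does the measurement favor typical particles and drop the odd ones? Selective rules can do that, as when malaria researchers demand a transcript unique to cell-clumping parasites and reject the true adhesive protein, which other parasites weakly transcribe.

In MNase experiments, the enzyme cuts fragile nucleosomes into short pieces that are filtered out or swamped, so their promoters look depleted. That requires nuclease cutting, and your chromatin is only sonicated. Fragment length here does not report what a particle protects.

Use standard coverage from all properly paired fragments. Normalize for depth, divide by matched input, and compare promoter averages between conditions across the replicates.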